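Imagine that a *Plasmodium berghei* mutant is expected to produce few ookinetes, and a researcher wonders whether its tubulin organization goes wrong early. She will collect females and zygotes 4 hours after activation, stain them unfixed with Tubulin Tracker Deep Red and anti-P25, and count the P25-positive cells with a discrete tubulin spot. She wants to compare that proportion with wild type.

Assuming negligible background, the visible proportion equals the proportion with a spot multiplied by the probability that dye reveals it. In intact 24-hour ookinetes, the membrane makes that probability low, which calls for brief lysophosphatidylcholine treatment, checked against untreated cells because labs' results differ. These samples are taken at 4 hours, when the dye reaches the spot unaided, so that barrier does not enter the calculation. She should stain both lines directly at 1:2000 for 45 minutes at room temperature and compare the proportions as planned.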